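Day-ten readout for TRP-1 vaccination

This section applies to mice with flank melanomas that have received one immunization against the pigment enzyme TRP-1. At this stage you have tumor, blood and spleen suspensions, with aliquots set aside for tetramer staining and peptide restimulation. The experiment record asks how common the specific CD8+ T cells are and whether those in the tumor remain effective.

Most people first divide IFN-γ producers by tetramer binders. Avoid this, because tetramer can miss impaired tumor-infiltrating cells that strong peptide still activates.

1. Record both frequencies minus background, since neither captures everything.
2. Divide tetramer by IFN-γ frequency to check detection. Values below one in tumor but near one in blood suggest undercounting. Check every cohort, because supporting evidence is limited.
3. Judge function against spleen using peptide titration, IFN-γ intensity and CD107a, because even a feeble producer counts as positive.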